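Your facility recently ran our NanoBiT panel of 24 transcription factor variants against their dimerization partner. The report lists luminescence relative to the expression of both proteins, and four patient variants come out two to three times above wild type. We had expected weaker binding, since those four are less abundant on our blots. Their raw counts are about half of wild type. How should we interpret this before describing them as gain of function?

I wouldn't call them gain of function yet, because the increase could come entirely from the normalization. Half the raw signal with a two- to threefold higher score means the expression denominator was four to six times smaller. That correction only holds if signal falls in proportion to the denominator, which a single DNA dose cannot establish.

There are three main possibilities, likeliest first.

1. The score overcorrects for low expression. If binding is near saturation or the partner is limiting, losing much of the variant costs little signal, so ordinary binding looks enhanced. All four being scarce favors this, and comparison at matched expression resolves it.

2. Abundance is underestimated relative to wild type. Faint bands, poor nuclear extraction or a mutated antibody epitope can all shrink the denominator. Recheck whole-cell SDS lysates with an antibody against the tag, alongside a wild-type dilution series.

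3. The variants really give more signal per molecule. That could reflect tighter binding, but also altered localization or tag geometry, so it needs independent confirmation.

As a quick check, plot score against abundance for all 24 variants. If the four sit on a general trend of rising scores with falling expression, especially one shared by benign variants, the normalization is probably responsible.

The deciding experiment is to titrate wild type and the four variants over six twofold DNA steps, keeping partner and total DNA constant, in three independent transfections. Include a dimerization-defective control, measure both proteins and plot raw luminescence against measured variant level. Variants on the wild-type curve show no evidence of altered binding, while those below it may bind more weakly. Any consistently above it deserve a tag swap, then co-IP or a purified-protein affinity measurement.

For now, I'd write that the variants show reduced abundance and retain partner binding. A gain-of-function claim also needs a transcriptional readout, since even a tighter binder can cause loss of function if it is scarce.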